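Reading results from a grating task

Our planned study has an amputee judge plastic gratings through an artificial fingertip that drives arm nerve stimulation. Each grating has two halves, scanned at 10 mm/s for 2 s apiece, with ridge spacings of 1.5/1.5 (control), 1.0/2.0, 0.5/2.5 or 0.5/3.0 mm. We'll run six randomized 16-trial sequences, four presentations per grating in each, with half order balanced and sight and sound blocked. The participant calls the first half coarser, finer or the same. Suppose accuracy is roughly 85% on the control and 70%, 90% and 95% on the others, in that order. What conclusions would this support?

Each grating gets 24 trials, and guessing among three responses gives about 33% correct. Even 70%, or about 17 of 24, is well above that, with a rough 95% interval of 50 to 85%.

Could the participant simply favor one response? Balanced order prevents a preference for "coarser" or "finer" from producing these scores, and 85% on the control shows that "same" is used appropriately. Blocking sight and sound leaves the stimulation as the source of information.

Accuracy rises as the spacing difference grows from 1.0 to 2.0 to 2.5 mm, although 90% versus 95% is only about one trial. At your fixed speed, the hardest pair presents 10 versus 5 ridges per second, making stimulation timing a plausible cue.

The results would support the conclusion that this participant can use the artificial fingertip to tell whether two gratings differ and which is coarser at 10 mm/s, resolving differences as small as 1 mm and apparently doing better with larger ones.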